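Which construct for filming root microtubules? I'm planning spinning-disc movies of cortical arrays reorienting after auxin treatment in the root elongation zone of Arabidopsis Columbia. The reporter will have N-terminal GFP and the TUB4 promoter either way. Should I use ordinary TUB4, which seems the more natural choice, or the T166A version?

Best answer: Go with T166A. The ordinary fusion shows cortical microtubules in shoots, but in roots it stays cytosolic, leaving you no arrays to follow. With alanine at position 166, root filaments label strongly, even if some background remains.

Confirm that in your elongation-zone cells, with the ordinary fusion for comparison. Before the auxin experiment, check root elongation and twisting against untransformed seedlings, and verify the dynamics with an independent marker. Keep the promoter and tag as planned, and make your movies with the T166A line.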